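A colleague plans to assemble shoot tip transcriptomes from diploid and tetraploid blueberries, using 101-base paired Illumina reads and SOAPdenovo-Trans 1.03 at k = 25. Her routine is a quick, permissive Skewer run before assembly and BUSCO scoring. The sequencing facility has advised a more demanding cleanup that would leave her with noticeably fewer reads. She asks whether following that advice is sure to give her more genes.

Left unchanged, her routine will recover only about half the BUSCO genes available with strict trimming. Permissive settings usually earn a small gain in Trinity or Trans-ABySS, but that benefit does not transfer to her setup.

So yes, the change works, provided the cleanup is the following one. She should pass the raw reads through Rcorrector at default settings, then through Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Her plants, read format, software version and k-mer size are exactly those for which the benefit is established. Q15 has not been shown to be the best possible threshold, and the reason for the gain remains open, but the recipe succeeds as written. It can cost nearly a quarter of her reads, and she should accept that price. Correction alone will not replace the trimming.

Before committing to an assembler, she should also compare Trinity with SOAPdenovo-Trans at k = 21 and with multiple k-mers, settings at which strictly filtered reads can give equal or better completeness. For the planned run, she should replace Skewer with the full recipe.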